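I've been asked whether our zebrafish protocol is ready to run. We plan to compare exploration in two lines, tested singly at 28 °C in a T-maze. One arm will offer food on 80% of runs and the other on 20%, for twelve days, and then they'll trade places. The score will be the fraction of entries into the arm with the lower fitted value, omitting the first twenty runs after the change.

I notice that we'd be comparing lines on a fraction without knowing whether they match in everything else that enters it. An unmatched ingredient can manufacture a difference by itself. I remember this from experimental evolution, where a glut of brief, private mutations lowers the share of genes that populations have in common, making equally repeatable evolution look less so.

What else enters ours? Twelve days of turning one way could build a habit. If one line forms stronger habits, we'd call it more exploratory for swimming its usual route. I don't know that these lines differ, but our score couldn't tell me.

So it isn't ready. Once the arms trade places, the lower-valued arm will mostly be the old favourite. Dropping twenty runs gives values time to adjust, but habit may last dozens of runs longer. I'll add the lower-value rate on the plateau before the change, and split later entries by old and new arm, keeping both denominators. Before we book tanks, I'll simulate lines differing only in habit and lines differing only in randomness. If the analysis can't distinguish them, we'll report a "lower-value choice rate" and offer both explanations.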